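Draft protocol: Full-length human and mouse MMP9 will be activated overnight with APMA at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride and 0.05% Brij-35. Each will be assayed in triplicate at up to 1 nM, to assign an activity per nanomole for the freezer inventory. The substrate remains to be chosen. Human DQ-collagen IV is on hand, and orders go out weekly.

Comments: The open choice matters because one measurement is to serve as a common scale for two species. A rate describes an enzyme together with its substrate. If only one enzyme accepts that substrate, a difference in specificity gets recorded as a difference in quality.

With the collagen on hand, the error would probably fall on the mouse stock. At 1 nM, human MMP9 gives a reproducible rise, whereas active mouse MMP9 reportedly gives none, so the inventory could list a sound reagent as having zero activity. This rests on a single report, and its cause has not been identified.

Please don't treat the enzymes as interchangeable on human collagen IV. Complete the protocol as follows.

1. Order porcine DQ-gelatin, which both enzymes cleave, and use it at 25 µg/ml.
2. Make dilution series starting from 0.25 nM human and 1 nM mouse enzyme, with no-enzyme blanks, and read for 30 minutes.
3. Keep the range in which initial rate is proportional to enzyme concentration.
4. Calculate (sample slope − blank slope) / enzyme concentration, and record the substrate and its species beside each value.
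5. If you also run collagen IV, use 1 nM enzyme and 25 µg/ml substrate for three hours, expecting a human rise and a blank-level mouse trace. Question the mouse stock only if it fails on gelatin as well.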